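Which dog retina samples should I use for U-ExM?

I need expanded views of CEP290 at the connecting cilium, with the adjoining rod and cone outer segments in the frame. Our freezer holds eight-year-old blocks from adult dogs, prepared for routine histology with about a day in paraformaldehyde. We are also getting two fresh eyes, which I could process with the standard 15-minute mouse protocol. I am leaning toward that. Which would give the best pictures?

Use the fresh eyes, but fix them much as your blocks were fixed. Once the cornea, lens and vitreous are out, the eyecups need 4% paraformaldehyde for 3 hours followed by 2% for 24 hours. People fear that so much crosslinking prevents expansion, yet you should still get about fourfold, with CEP290 in its usual place outside the axoneme. A quarter of an hour gives you handsome cilia and wrecked outer segments.

Afterward, punch 5 mm discs and lift off the neural retina. Anchor overnight (2% acrylamide, 1.4% formaldehyde, 37°C), infiltrate with monomer lacking initiators (90 minutes), and set with initiators (45 minutes on ice, 60 at 37°C). Denature fully in SDS (90 minutes, 95°C), then expand and stain.

Your archive is a useful backup as 20 µm cryosections, though expect mild outer segment damage, probably from cutting.

The preservation advantage rests on visual judgment, so inspect rhodopsin and cone arrestin beside an unexpanded section. Also divide the expanded gel's diameter by its original diameter, looking for around 4.2.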